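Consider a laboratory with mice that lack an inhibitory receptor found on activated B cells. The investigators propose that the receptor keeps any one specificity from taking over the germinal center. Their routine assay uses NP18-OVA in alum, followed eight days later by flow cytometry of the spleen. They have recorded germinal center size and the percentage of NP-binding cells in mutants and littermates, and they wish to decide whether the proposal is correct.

Competition is visible only when there are competitors. Conjugates bearing roughly 17 or more haptens leave so few OVA binders that NP dominance can hardly increase, whether in intact mutants or in mixed chimeras. Reduce the substitution until both populations coexist. About 3 NP per OVA usually favors OVA, and about 9 favors NP, although every batch needs a wild-type pilot. Immunize both genotypes with each preparation, measure NP and OVA binders, and divide the normally dominant frequency by the subdominant one for each animal. Losing a restraint on dominance should raise this ratio under both conjugates, although the winner changes.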